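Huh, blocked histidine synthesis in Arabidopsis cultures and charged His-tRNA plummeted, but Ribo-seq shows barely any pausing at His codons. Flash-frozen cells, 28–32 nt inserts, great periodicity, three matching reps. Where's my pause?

Your pause was most likely left in the gel. A ribosome waiting for His-tRNA has an empty A site, and RNase I can trim ribosomes in that state to about 21 to 25 nt in plants. A 28 to 32 nt cut could therefore discard much of the stalled population while still giving excellent periodicity and reproducibility. Short footprint recovery varies between labs, so confirm this in your own material.

First, spend an hour on the existing data. Plot treated over control density around CAU and CAC, separately for each read length, covering about 100 nt on either side. A peak displaced by a codon suggests an offset error, so check that you are scoring the A site. A bump about 30 nt upstream suggests ribosomes queued behind a stall. Make sure the pipeline isn't discarding short reads before you reuse it.

Then remake treated and control libraries from leftover lysate or digested RNA, cutting about 20 to 38 nt, and analyze the short reads separately. Define that class by plotting both read ends around stop codons for each length: it should be periodic and share 5′ ends with the long class. A treatment-specific His peak in that class settles it, even if short reads are a minority overall. Use a cleanup that retains short RNA, and allow extra depth because the wider cut brings more rRNA. Weak digestion may not produce the short class, so titrate RNase I if it is absent.

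The next suspect is elongation in the lysate, since freezing only holds ribosomes until they thaw, and cycloheximide alone can blur pauses. For fresh preps, skip drug pretreatment, filter and freeze quickly without a wash, and thaw into cold buffer containing cycloheximide and tigecycline at about 100 µg/mL each, a combination that helps in yeast.

If the short reads show nothing, digest mildly enough to keep a disome peak and sequence its footprints at roughly 50 to 75 nt, since collided ribosomes are lost from monosome preps. Also try an earlier time point, such as 15 to 30 minutes, and check a polysome trace, because prolonged starvation can suppress initiation enough to ease demand for His-tRNA.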